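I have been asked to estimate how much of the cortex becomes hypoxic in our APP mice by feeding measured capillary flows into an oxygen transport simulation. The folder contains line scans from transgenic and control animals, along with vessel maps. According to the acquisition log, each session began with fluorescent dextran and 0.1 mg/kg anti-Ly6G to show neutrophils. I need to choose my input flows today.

I should use flows recorded without antibody. Even this non-depleting dose can lift flow in amyloid mice, probably by loosening stuck neutrophils, whereas controls have little to unblock. These scans may therefore describe a partly rescued cortex, and my simulation would predict too little hypoxia. Support for this effect is limited and varies between labs, so I will request scans before and after injection in both genotypes, with vehicle controls. Until then, I will mark my output as based on post-antibody flow and probably too optimistic.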